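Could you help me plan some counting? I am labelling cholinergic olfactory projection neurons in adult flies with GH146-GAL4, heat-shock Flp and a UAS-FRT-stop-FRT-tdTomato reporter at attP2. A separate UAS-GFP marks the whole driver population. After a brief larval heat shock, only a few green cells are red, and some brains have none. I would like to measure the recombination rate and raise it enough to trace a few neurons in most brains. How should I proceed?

A hasty estimate that skipped the brains without red cells would overstate your rate. Include them, and calculate double-positive cells divided by GFP cells for every brain.

Darkness can mislead when a reporter sits inside a gene that the cell keeps silent, such as Gad1 in cholinergic neurons. Yours sits at attP2, a well-characterised permissive landing site, so you can read sparse labelling as infrequent excision and skip any broad-driver test. Lengthen the heat shock in steps, holding larval age constant, and choose the duration that gives a few separable neurons.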